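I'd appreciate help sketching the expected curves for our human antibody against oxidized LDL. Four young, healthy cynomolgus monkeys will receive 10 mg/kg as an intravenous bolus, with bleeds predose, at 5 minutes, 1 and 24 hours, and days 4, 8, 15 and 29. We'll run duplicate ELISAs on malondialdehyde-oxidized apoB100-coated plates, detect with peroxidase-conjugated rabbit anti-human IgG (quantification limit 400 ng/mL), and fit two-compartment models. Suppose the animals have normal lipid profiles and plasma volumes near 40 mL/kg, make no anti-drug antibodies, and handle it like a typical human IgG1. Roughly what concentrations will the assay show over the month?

Let's put the starting point on the board. We have 10 mg/kg entering 40 mL/kg of plasma, giving 250 µg/mL, or about 1.7 µM antibody. A typical human IgG1 in cynomolgus monkeys falls by about half through distribution over the first few days, then declines with a half-life of roughly 10 to 14 days.

Our plate needs a free binding site, so could circulating target hide much of the antibody? Normal monkeys carry roughly 1 µM of apoB particles, of which only a small fraction is oxidized. Even allowing 1%, we have about 10 nM of target against 3,300 nM of binding sites initially and around 300 nM at the end. We would need many accessible epitopes per particle, or substantial binding to native LDL, to make a dent. An antibody with one arm free can still be captured, and dilution favours dissociation. Continuing target production could consume antibody, but typical IgG1 handling means that route is minor. Masking should therefore be small.

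Next we check the assay range. Our last sample should be around sixty times the 0.4 µg/mL limit, so samples will need diluting onto the standard curve throughout. The anti-human reagent can recognise monkey IgG, including natural antibodies to malondialdehyde adducts, but these should contribute little at such dilutions, and the predose bleeds will show their level.

So we sketch roughly 250 µg/mL at 5 minutes, 240 at 1 hour, 160 at 24 hours, 105 on day 4, 80 on day 8, 55 on day 15 and 25 on day 29, with the last value plausibly between 15 and 35. On a log axis, we get an early bend followed by a straight tail, quantifiable all month. The two-compartment fit should give a central volume near 40 mL/kg and clearance of roughly 4 to 5 mL/day/kg.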